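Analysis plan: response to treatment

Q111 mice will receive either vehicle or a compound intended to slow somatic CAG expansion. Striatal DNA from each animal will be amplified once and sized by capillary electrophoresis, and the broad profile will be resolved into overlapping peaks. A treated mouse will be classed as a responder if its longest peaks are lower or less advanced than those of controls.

Local peaks in R6/1 striatal traces vary somewhat in height and position between PCRs, although periodicity remains. If sparse template amplification is responsible, Q111 profiles could vary too, creating false responders.

We will therefore first analyse six to eight independent PCRs from one extract identically. Single reactions will stand only if peaks recur with scatter far below the response threshold. Otherwise we will pilot at least three to five per mouse, reporting each peak's means, standard deviations and detection frequency. Should classifications remain unstable, we will compare only mean expansion between arms.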